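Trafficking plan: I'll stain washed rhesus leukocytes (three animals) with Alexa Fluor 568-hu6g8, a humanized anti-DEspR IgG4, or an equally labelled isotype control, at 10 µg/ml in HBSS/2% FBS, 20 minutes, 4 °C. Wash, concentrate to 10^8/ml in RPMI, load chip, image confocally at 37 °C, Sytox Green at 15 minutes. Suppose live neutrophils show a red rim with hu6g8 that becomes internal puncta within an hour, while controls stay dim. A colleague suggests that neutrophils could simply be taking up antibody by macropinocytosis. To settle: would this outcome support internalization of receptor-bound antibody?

The red signal reports where the dye is, whether its antibody is bound to DEspR, held by an Fc receptor or dissolved in engulfed fluid. Neutrophils do macropinocytose, so puncta alone would be ambiguous.

Fluid uptake, however, needs antibody in the medium. Staining occurs at 4 °C, when uptake is essentially stopped, and free antibody is washed away before warming. Any carryover would be equally available in the isotype sample, which stays dim. Some hu6g8 could dissociate during imaging, but even at 10^8 cells/ml each cell has roughly 10 picolitres of medium, of which it would drink only a tiny fraction. That could hardly turn a visible rim into bright puncta.

Fc receptor binding and granule autofluorescence could also give red signal, but both should appear with an equally labelled IgG4 control. Dying cells can admit antibody, but Sytox exclusion in the cells scored argues against this. If bound antibody were never internalized, the rim would persist, fade or gather into surface patches. Such patches can look internal in a projection, but confocal sections through the cell body can distinguish them.

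The outcome would therefore support internalization of receptor-bound antibody. The initial rim, the wash before warming and the dim control together make nonspecific fluid uptake an unlikely explanation. The entry route remains open, since bound antibody could travel inward on macropinosome membrane, but that would still be internalization of receptor-bound antibody.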